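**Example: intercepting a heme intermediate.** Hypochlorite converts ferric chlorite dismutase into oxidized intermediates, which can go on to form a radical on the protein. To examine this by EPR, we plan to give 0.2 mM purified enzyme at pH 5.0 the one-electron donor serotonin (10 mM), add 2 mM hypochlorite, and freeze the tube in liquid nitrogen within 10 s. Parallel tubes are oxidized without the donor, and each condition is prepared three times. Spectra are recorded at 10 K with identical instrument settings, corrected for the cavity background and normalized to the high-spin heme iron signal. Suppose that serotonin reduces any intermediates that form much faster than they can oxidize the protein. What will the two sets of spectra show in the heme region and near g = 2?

I start with the electron balance. Hypochlorite at 2 mM can accept 4 mM of electrons, so 10 mM serotonin is enough to exhaust it. Given the assumed rates, Compound I and any subsequent ferryl species will return to ferric heme before oxidizing the protein. Some hypochlorite may react directly with serotonin, which would also suppress the protein radical, although it means that suppression alone cannot prove interception.

Could serotonin itself alter the iron? It would have to occupy a sizeable fraction of the sites to change my reading. At pH 5 its amine is protonated, and its hydroxyindole ring is a bulky, poor ligand for this restricted pocket. I might see small changes in line shape, but extensive conversion to low-spin or ferrous heme seems unlikely. An enzyme-plus-serotonin tube would check this.

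I also wonder whether serotonin radicals could replace the protein signal near g = 2. To compete, they would need to survive at micromolar levels. Such phenoxyl-type radicals couple rapidly, and with the oxidant spent, a few seconds before freezing should leave very little. A weak signal from secondary oxidation products is possible, but I would not expect it to dominate.

Without serotonin, I therefore expect a distinct, narrow protein radical signal near g = 2.00, together with residual high-spin ferric heme around g = 6. That heme signal will probably be diminished by EPR-silent ferryl formation and some bleaching, which may also give a g = 4.3 feature. With serotonin, I expect a spectrum close to that of the resting ferric enzyme, with the radical absent or greatly reduced and the heme's own weak feature near g = 2 remaining. After normalization, the high-spin signals will look similar in size by construction, so the visible contrast will be the radical. I would use the unnormalized spectra to judge how much ferric heme was preserved.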